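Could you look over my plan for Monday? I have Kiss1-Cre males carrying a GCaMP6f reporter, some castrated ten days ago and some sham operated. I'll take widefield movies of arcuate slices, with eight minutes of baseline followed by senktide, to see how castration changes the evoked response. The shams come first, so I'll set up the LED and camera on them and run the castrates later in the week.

Bring a castrate forward to Monday and pilot both groups with your strongest stimulus. Castration can raise these neurons' resting fluorescence severalfold without any evident increase in GCaMP protein or baseline event rate, and a constitutive promoter won't prevent it. Add senktide at sham settings and you may hit the camera's ceiling, losing the response you came to measure. Check raw peak pixel values. If avoiding saturation leaves shams too noisy, equalize baselines using LED power alone, and log it. The size of the gap is poorly established, so measure yours.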